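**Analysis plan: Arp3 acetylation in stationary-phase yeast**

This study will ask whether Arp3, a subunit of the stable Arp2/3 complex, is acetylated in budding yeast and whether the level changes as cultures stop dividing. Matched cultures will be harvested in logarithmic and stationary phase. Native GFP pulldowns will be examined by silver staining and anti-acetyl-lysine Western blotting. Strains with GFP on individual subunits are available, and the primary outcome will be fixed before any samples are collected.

The primary outcome will be acetyl-lysine signal at the untagged Arp3 band divided by the Arp3 recovered. We will purify the complex through a GFP-tagged partner that recovers Arp3 well and migrates away from it, confirming the band by mass spectrometry.

Arp3 itself will remain untagged because terminal tags, possibly even short ones, can suppress acetylation despite normal growth and assembly, creating false negatives. Since this precaution derives from the septin Shs1 alone, Arp3's susceptibility is unknown. Data from tagged Arp3 will count only if its normalized signal matches the untagged protein's.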